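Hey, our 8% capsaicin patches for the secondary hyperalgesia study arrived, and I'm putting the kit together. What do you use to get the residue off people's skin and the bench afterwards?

For skin, use the polyethylene glycol cleansing gel supplied with Qutenza patches, followed by soap and water. For the bench, use detergent and then 70% ethanol or isopropanol. Capsaicin barely dissolves in water, so rinsing alone does little.

1. Before opening a patch, put on nitrile gloves, because latex doesn't protect adequately. Wear eye protection and a mask, ventilate the room, and work over a disposable absorbent pad, especially when cutting.

2. Remove the patch slowly, rolling it inwards, since a quick pull can send capsaicin into the air. Put it straight into a sealable bag.

3. Apply the gel generously and leave it for at least a minute. Wipe it off with dry gauze from the edges towards the centre, so you don't spread capsaicin into your secondary hyperalgesia zone.

4. Wash gently with soap and cool water, then pat dry. Avoid alcohol here, as it stings and can increase absorption.

5. Bag the pad, then clean the bench and scissors with detergent followed by alcohol, using a fresh towel for each pass. Do the same for any probes that touched the site, if their materials allow it.

6. Seal the gauze, towels and gloves in the bag for clinical waste, and wash your hands.

If your patches came without gel, or you're cutting them up and run out, vegetable oil followed by soap and water is a reasonable substitute. Use the same method and timing for everyone, because rubbing and cooling can alter the hyperalgesia. Mark the patch outline before removal, too.

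Pack saline eyewash and a wrapped cold pack, saving the cooling until after measurements unless someone needs it sooner. For eye exposure, remove contact lenses and rinse for 15 minutes, and get medical help for persistent pain or any breathing difficulty. Warn participants that burning can continue on clean skin, and that hot showers or exercise can bring it back for a few days.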